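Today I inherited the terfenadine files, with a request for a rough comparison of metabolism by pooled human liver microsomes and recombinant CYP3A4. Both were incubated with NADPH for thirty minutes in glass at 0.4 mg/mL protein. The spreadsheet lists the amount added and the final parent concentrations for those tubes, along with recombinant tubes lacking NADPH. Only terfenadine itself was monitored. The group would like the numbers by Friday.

I have no liver control. Non-metabolic loss can differ between preparations by tens of percentage points, even in glass at equal protein, so borrowing the recombinant control could generate all the apparent liver metabolism. That rules out a rough figure too. On Friday I will give liver recovery and mark its fraction metabolized as undetermined.

I will also request replicates of both preparations with and without NADPH. Within each, I will calculate 100 × (parent without NADPH − parent with NADPH) / starting parent, accepting only differences clearly beyond scatter.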